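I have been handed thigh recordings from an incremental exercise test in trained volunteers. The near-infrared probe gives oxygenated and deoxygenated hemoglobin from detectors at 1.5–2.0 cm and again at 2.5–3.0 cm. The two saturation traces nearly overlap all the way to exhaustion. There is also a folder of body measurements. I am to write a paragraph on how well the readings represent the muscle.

The overlap cannot answer this. Slope methods cancel thin absorbers like pigment, but millimetres of fat, which desaturates little, can blunt both pairs similarly, even in lean people.

I need everyone's adipose thickness at the probe site. For each pair, I'll fit the light-exercise-to-exhaustion fall as a + b × thickness, with confidence intervals. Negative b supports dilution unless sex or fitness explains it. I'll also compare total hemoglobin, since a higher long-pair value suggests layering. If that folder lacks thicknesses, my paragraph must say fat's contribution is unknown.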